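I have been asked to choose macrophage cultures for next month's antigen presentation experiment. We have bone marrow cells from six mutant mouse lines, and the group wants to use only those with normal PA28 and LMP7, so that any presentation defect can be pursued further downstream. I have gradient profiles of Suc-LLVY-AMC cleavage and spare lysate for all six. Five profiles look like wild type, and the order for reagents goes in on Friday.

I can't clear those five on their profiles. Macrophages lacking PA28α/β can give an almost ordinary peak. Cells lacking LMP7 build cores with β5 instead, and nobody knows why accounts of their cleavage range from lower through unchanged to higher. If either loss slipped through, we might blame peptide transport for a problem that began at the proteasome.

So I will blot equal protein from all six lysates for PA28β and LMP7 beside wild type, and advance only lines that retain both. PA28β won't guarantee that PA28α is present or that the complex docks, so I will check assembly in the finalists on native gels probed for α4, Rpt6 and PA28β. The sixth line also needs a core α-subunit blot before I interpret its odd profile.

Because published findings are mixed, I need to see how our preparation behaves. I'll run replicate gradients of wild type and both knockouts, divide each summed peak by the wild-type value, and give activity weight only where the separation exceeds the scatter.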